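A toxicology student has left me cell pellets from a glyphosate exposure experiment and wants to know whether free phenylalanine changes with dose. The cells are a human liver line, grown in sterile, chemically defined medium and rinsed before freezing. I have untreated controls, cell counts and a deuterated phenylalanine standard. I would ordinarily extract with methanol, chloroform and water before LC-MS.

Phenylalanine reads falsely high when a sample contains plenty of arogenate, which converts to it during unbuffered extraction. Glyphosate can raise arogenate in plants, so treated leaves would need a pH 10 partition, an alkaline extract and chromatographic separation of the two. These are human cells, however, and they have no shikimate pathway to make arogenate. Their defined medium supplies none either. I will use my normal water partition, quantify against the deuterated standard, normalise to cell count and compare the doses directly.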